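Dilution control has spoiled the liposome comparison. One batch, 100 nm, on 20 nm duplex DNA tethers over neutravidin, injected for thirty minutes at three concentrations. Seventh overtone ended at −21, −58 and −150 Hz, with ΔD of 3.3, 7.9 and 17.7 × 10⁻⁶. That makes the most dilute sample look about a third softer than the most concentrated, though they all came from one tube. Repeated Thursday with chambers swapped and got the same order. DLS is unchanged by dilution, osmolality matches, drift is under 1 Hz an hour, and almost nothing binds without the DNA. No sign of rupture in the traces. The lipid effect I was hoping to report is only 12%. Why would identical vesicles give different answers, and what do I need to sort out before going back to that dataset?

This is almost certainly a coverage effect, since thirty minutes leaves each concentration at a different loading. For tethered vesicles, |Δf| is proportional to coverage, but neighbours shield each other hydrodynamically, so ΔD grows only as roughly coverage^0.85. Calculate a = ΔD/|Δf|^0.85, with ΔD in units of 10⁻⁶, and your ratios of 0.157, 0.136 and 0.118 become 0.248, 0.250 and 0.250. Your samples agree.

Check the exponent with the traces you have. Plot log ΔD against log |Δf| throughout each injection, zeroed after the DNA rinse, omitting the noisy first 5 Hz or so. All three should fall on one line with slope near 0.85. If they don't overlap, suspect vesicles gathering extra tethers over time, and match both DNA density and loading rate. Don't extrapolate the ordinary ratio to zero, because it keeps climbing and the intercept depends on the range fitted.

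Then compare a across the lipid dataset, using the same exponent, overtone, tether and buffer. If the slopes differ, compare ΔD at a shared shift, such as −30 Hz. Check that the formulations have matching sizes, since larger vesicles also raise a. The scatter in a among your dilutions, including Thursday's, gives a first idea of whether 12% is resolvable, but you'll want about three independent batches per lipid to report it.

If you need to rerun, use the middle concentration, load to about −60 Hz and alternate chambers. A twofold loading difference shifts the ordinary ratio about 10%, so your lipid effect could vanish or grow after correction, but the dataset may well still be usable.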